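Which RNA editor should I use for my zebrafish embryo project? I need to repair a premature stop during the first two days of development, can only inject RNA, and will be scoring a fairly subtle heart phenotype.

I'd start with mRNA encoding the human ADAR2 deaminase domain (E488Q) fused to lambda N peptides, co-injected with a BoxB guide. It is compact, entirely RNA-delivered, and does not depend on the embryo's own ADAR. Treat it as a pilot, because efficiency in fish is much less established than in cultured cells.

Check the codon first. A-to-I editing makes a stop read as tryptophan, so it only restores the original protein if that residue was tryptophan. Otherwise, test whether the substitution is tolerated. The amber stop is the best substrate, while ochre needs two edits.

Try three guides with a cytidine opposite the target adenosine, ordered with 2'-O-methyl and phosphorothioate end protection, since guide decay may limit editing by day two. Inject about 1 nl at the one-cell stage, titrating roughly 50, 150 and 300 pg of capped, polyadenylated mRNA with 50 to 100 pg of guide. Sequence RT-PCR amplicons at 6, 24 and 48 hours, checking bystander edits too.

The alternatives suit different problems:

- Wild-type ADAR2 deaminase is better if E488Q causes toxicity or excessive off-target editing, though it is usually less active.
- REPAIR (dCas13b fused to ADAR2) is worth trying if you already have working guides, but its mRNA is much larger.
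- An adenine base editor, injected as mRNA with a guide, is better if permanent DNA correction is acceptable and there is a suitable PAM. It is also my fallback if RNA editing fades too early.

For a subtle heart phenotype, use the lowest effective dose, because injection toxicity itself causes oedema and looping defects. Include uninjected siblings, a catalytically dead editor with the same guide, and an active editor with a non-targeting guide. Score blind across three clutches at matched stage and temperature, then genotype.

Before building anything, try injecting wild-type mRNA of your gene. Rescue would show that transient expression can be enough, and a tryptophan version tests the substitution alongside it.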